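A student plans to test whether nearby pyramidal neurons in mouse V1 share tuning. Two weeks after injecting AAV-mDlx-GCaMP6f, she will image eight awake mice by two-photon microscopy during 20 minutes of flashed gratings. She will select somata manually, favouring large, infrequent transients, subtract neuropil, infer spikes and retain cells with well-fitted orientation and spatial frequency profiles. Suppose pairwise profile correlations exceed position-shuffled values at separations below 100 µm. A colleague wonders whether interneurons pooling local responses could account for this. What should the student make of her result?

Your colleague's worry turns on what fraction of the imaged cells are inhibitory. With a pan-neuronal promoter, it would be roughly 15 to 20 percent before selection. However, mDlx is an enhancer that restricts expression to forebrain GABAergic neurons, so here it will be nearly all of them. Pyramidal cells will be essentially unlabelled.

Favouring large, infrequent transients cannot rescue this. Off-target labelling would have to supply most of the retained cells, whereas it is likely to be a few percent at most. Some interneurons give sizeable transients and well-fitted tuning, so those filters will mostly select a subset of interneurons. Neuropil subtraction and position shuffling do nothing to change cell identity.

The student should read the result as nearby selected interneurons having more similar tuning than expected by chance, provided residual neuropil is not driving the short-range correlation. Pooling of local excitatory input is a plausible explanation, but she would not have measured whether pyramidal neurons share tuning. To test that, she should switch to excitatory labelling, such as Cre-dependent GCaMP6f in Slc17a7-Cre mice, or use synapsin-driven GCaMP6f with a red mDlx marker to exclude interneurons.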